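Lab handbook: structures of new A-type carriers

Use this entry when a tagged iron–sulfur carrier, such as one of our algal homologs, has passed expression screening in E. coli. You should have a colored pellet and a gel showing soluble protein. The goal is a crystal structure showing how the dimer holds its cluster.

1. Purify half the pellet aerobically and half anaerobically in identical buffers. Glovebox purification suits mouse ISCA2 but can leave ISCA1 precipitated. Outcomes vary among laboratories, so test every homolog.
2. Overlay the spectra. If they disagree, work anaerobically, because air can change cluster type or site and give a misleading structure.
3. If they agree, take the route yielding more soluble, loaded protein, since crystallization needs plenty.
4. If only aerobic material survives, check cluster type by whole-cell Mössbauer, because loading cannot exclude alteration.
5. Test transfer anaerobically regardless, since acceptors may be oxygen-sensitive.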